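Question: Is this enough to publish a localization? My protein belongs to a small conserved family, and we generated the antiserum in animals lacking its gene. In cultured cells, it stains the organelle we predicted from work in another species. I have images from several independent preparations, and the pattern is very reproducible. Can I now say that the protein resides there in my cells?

Best answer: Most people would add an organelle marker and a pre-immune control, then trust tolerance to have prevented antibodies against the other family members. Yet relatives often share an organelle, cross-reactive antibodies appear after the pre-immune bleed, and tolerance can fail. How often it fails is unclear, so test your own serum.

Above all, find out what your exact cells express. When the target is scarce, weak binding to an abundant paralog can produce the whole pattern. Immunoblot the cells next to a target-rich tissue for every family member, beginning with 25 µg of lysate and 2–8 ng of purified standards. Confirm each band by its disappearance in the corresponding knockout.

Binding may differ in fixed cells, so compare staining in wild-type, target-null and paralog-null cells under the same conditions. Whatever remains without the target is not your protein. You can try adsorbing out that activity with purified paralog and revalidating, but an undetectable target calls for different cells. Claim the localization once staining vanishes in matched target-null cells. Before that, say only that the serum labels the organelle.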